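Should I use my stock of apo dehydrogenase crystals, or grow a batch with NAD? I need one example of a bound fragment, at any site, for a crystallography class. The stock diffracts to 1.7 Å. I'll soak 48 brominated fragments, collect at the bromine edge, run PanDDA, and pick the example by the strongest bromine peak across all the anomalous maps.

Best answer. Part of your pipeline flags whatever differs from the norm, and that can make everyday variation look like a result. Malaria geneticists overcount essential genes in this way when they treat every failed knockout as meaningful. Without NAD, mobile loops can differ between crystals and swamp PanDDA, so a general screen is usually better done with saturating cofactor.

To mislead you, though, those events would have to influence your choice. You are choosing by anomalous signal from every dataset, and a wandering loop cannot produce a strong bromine peak. Your event list may well be cluttered, but the same crystal will win.

Use the apo stock. Run the soaks as planned, take the best bromine site, and build and refine the fragment there.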